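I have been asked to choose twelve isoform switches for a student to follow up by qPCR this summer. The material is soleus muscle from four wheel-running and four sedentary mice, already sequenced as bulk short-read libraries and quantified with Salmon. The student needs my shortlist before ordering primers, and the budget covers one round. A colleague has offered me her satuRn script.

My shortlist depends on the ranking, and satuRn detects little with four mice per group. I'll use the rewritten diffSplice (edgeR 4.6 or later), which has more power and controls false discoveries. Ambiguous reads inflate variance, so I'll estimate overdispersion from Salmon's resamples with catchSalmon, fit `catch$counts / catch$annotation$Overdispersion` with glmQLFit, then run diffSplice. Division also helps limma and DEXSeq, but barely helps DRIMSeq. Her script gets raw estimated counts, because division pushes false hits up satuRn's list. Other labs report mixed results, so before ordering I'll check that my t-test P-values are flat apart from a peak near zero.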